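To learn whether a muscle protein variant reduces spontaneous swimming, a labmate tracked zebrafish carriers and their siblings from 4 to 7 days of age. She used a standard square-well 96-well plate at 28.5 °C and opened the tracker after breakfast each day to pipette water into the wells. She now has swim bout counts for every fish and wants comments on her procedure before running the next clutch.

Seal the next plate with optical qPCR film and keep it shut for the whole run. Fill the wells to the top, dry their rims, and press the film around each one. Load surplus fish, since wells that trap bubbles can track badly and must be excluded. Larvae tolerate this despite the obvious worry about oxygen. Morning pipetting restores volume but leaves a daily salt swing and disturbs the swimmers. That swing might explain the weaker behavior reported in refilled plates, although this remains untested. Running siblings both ways would show whether film helps this line.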